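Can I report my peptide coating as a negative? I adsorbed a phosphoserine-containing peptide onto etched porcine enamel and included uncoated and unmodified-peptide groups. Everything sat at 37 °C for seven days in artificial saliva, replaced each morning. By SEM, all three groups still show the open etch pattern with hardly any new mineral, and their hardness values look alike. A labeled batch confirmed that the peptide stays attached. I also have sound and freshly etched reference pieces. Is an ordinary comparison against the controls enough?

Mineral found on incubated enamel can come either from growth directed by the surface or from precipitation that happens regardless of it. In a strongly supersaturated calcium phosphate buffer, the second process can probably swamp the first. Coated and uncoated pieces then all carry disordered deposits, and a negative means little until the coating has had about six days in a slower medium.

Your pieces have already had a week in artificial saliva, and their exposed etch pattern shows that nothing has buried the surface. The ordinary comparison is appropriate, and you can finish it with the specimens you have.

1. Image cross-sections from every group. Look for aligned crystals running continuously from the old enamel, since a thin layer is easy to miss from above. Diffraction peaks would not settle this, because enamel is already apatite.

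2. Nanoindent the treated pieces and both references with the same load and hydration. Average the indents within each piece, and count teeth as your independent replicates.

3. Compute recovery as (treated − etched)/(sound − etched). Zero means that no hardness returned, and one means that it matches sound enamel.

4. Estimate the difference between your coating and each control, with a confidence interval. Account for pairing if the same teeth supplied several groups. The upper limit shows how large a benefit remains compatible with your data.

5. Report the saliva's composition, the temperature, the replacement schedule, the duration and your evidence of attachment.

If the sections show no ordered layer and the intervals exclude a useful gain, write that the coating did not promote enamel repair within seven days under these conditions. A thin aligned layer confined to the coated pieces would justify a longer incubation, but nothing you describe calls for another medium.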